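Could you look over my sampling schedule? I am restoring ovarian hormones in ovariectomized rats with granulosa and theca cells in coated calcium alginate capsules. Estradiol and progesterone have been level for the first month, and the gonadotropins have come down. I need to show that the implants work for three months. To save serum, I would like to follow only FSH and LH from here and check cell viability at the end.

Keep estradiol on the schedule every week through day 90. It can slip from about day 40-60 while gonadotropins remain suppressed, progesterone stays level and the cells survive, so your reduced schedule could miss the loss. Some labs get lasting output with calcium and others do not, for unknown reasons, which makes your own trend essential. If only estradiol drops, suspect the gel, possibly its calcification, ahead of luteinization. Stain explants for mineral and compare otherwise identical calcium and strontium capsules. Strontium may prevent the drop, though support for it is limited.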